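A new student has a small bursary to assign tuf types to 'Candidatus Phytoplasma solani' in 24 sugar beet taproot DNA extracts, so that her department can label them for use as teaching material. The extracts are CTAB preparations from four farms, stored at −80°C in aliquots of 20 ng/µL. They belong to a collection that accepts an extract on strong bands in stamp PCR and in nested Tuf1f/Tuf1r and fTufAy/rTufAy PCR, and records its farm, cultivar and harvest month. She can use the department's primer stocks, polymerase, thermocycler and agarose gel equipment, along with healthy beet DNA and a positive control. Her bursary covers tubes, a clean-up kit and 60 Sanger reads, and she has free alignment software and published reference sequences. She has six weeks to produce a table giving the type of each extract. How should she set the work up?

The usual obstacles with beet taproot DNA are low phytoplasma titre and inhibitors, including polysaccharides and residual CTAB. Neither is likely to matter here, because every extract entered the collection by giving a strong band in the very nested tuf PCR she needs, and aliquots at −80°C should have kept well. The primers could in principle amplify a related phytoplasma, but the stamp results support the identification, and sequencing would expose a different organism.

Nested PCR amplifies stray product as readily as real template, so carryover could make different extracts appear to share a type. Healthy beet DNA and water blanks taken through both rounds are the ordinary check for this. Uniform results would not themselves be suspicious, since one type may dominate all four farms, and would still provide valid teaching labels. Leftover primers and nucleotides would disturb the sequencing reaction, but the clean-up kit removes them.

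Tuf types differ at only a few positions, so a miscalled base could change a label. Reads from both ends of the roughly 940 bp product should give good coverage, while also separating types that a restriction digest would group together. Mixed infections may show as double peaks at diagnostic sites, although a minor component could go unseen. That is an acceptable limit for this purpose. Two reads per extract use 48 of the 60, leaving a reasonable margin.

She should go ahead with the standard workflow, running Tuf1f/Tuf1r followed by fTufAy/rTufAy under the collection's conditions, with the usual controls. After checking the bands, she should clean the products and sequence both strands with the inner primers, keeping the twelve spare reads for repeats. She can then align each consensus with the typed references, confirm diagnostic bases in the chromatograms, and tabulate type, farm, cultivar and harvest month, marking any mixed or unmatched sequence as such. Six weeks should be ample.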